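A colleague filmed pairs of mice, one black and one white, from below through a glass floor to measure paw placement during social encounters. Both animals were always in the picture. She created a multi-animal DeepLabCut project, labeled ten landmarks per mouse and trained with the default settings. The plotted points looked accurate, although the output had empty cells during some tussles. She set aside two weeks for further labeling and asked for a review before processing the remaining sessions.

Those empty cells arise because the software detects points, assembles them into mice and then links the mice over time. When bodies overlap, whether seen from above or below, assembly and linking become ambiguous and points get discarded or swapped. Two more weeks of labeling will probably recover few of them.

Her time is better spent changing the project type. Coat color already tells these mice apart, so she should create a single-animal project (`multianimal=False`) with 20 body parts, such as `black_left_forepaw` and `white_left_forepaw`. That model predicts every named point and has no assembly stage. She can transfer her annotations under the new names, keep skeleton links within each mouse, and make sure tussles are well represented.

The supporting evidence is modest, so she should test both models on held-out contact and non-contact frames. The deciding score is correct points divided by all hand-labeled points, because judging only the plotted ones hides the gaps. She should also count misplaced points and confused paws, which may increase when a model must always answer.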